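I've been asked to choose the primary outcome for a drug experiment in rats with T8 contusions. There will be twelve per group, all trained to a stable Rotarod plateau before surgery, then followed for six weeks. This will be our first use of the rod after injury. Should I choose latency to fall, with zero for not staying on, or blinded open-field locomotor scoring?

The obvious worry is that learning the task will pass for recovery, but training to plateau largely covers that.

What bothers me more is that the timed score depends on a behaviour added on top of the function I care about. When a signal needs such an addition, good performers without it get ranked low. Judging bacterial capsule production by colony sliminess has this flaw, probably because the polymer has to be shed as well as made.

My rats have to be willing as well as able. Training doesn't guarantee that, and on the little evidence available, a third to a half might not even grip. Their zeros would blur the groups together, and I could wrongly dismiss the drug.

I'll make open-field scoring primary, since I have no pilot showing good participation. For the rod, I'll give attempt and latency separate columns and settle the rules now. A blinded operator will count forepaw grasp with effort as an attempt, scoring zero if the rat then can't support itself. Otherwise we check for pain and cage-lid grip, rest it and retry up to twice. Persistent refusals stay blank and get tallied by group and week, with a second analysis counting them as zeros.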